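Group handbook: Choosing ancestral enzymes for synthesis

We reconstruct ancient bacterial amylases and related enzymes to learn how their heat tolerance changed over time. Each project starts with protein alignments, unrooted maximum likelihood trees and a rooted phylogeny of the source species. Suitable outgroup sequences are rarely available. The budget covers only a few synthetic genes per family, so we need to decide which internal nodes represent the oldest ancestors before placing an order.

Which nodes are oldest depends on the root. Simply accepting the cheapest duplication-transfer-loss history can make a recent protein look ancient, because extensive transfer draws such roots toward present-day sequences.

1. **Obtain a starting root by minimal ancestor deviation (MAD).** At each possible position, evaluate 2d(a,i)/d(i,j) − 1 for every two sequences i and j, where a is their implied ancestor and d is distance through the tree. Take the position with the lowest root mean square. This criterion is largely insensitive to transfer and to errors in tree inference.

2. **Measure how mobile the family is.** Holding that root fixed, reconcile with the species phylogeny and calculate transfers per sequence. The figure is only a guide, since penalties and incorrect branches affect it.

3. **Stay with MAD when the figure exceeds about 0.05.** For an essentially error-free tree, the boundary is nearer 0.1. Past it, even well-tuned parsimony is the poorer choice, so ignore a small score advantage for another root.

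4. **Otherwise, use the parsimony root at loss 1, duplication 2 and transfer 5.** The stock transfer penalty of 3 gives less accurate roots, and reducing it for mobile genes makes matters worse. Values beyond 5 remain untested. Do not assume these penalties also give better event totals or identify the species in which the family arose.

5. **Look for systematic lopsidedness.** Run a set of broadly distributed families through the same steps, dividing the smaller root clade's size by the larger's. Unless genes often cross the deepest species split, the ratios should broadly match that of the species phylogeny. This can reveal bias but cannot prove an individual root.

6. **Select nodes and infer their sequences last.** MAD becomes less dependable when lineages evolve at very different speeds. In such families, repeat the selection under other plausible roots, and favor ancestors that stay deep under all of them.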